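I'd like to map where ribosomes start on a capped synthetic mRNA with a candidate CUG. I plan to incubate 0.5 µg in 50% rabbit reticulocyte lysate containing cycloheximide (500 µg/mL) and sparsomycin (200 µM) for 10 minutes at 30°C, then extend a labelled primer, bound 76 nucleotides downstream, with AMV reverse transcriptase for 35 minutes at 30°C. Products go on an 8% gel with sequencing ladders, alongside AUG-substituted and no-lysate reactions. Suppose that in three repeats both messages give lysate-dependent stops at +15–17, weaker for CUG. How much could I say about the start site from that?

What I am measuring is where reverse transcriptase stops. A ribosome with a codon in its P site blocks the enzyme about 15–17 nucleotides downstream of that codon's first base, and cycloheximide with sparsomycin should hold newly assembled 80S ribosomes there. The position fits initiation, so I ask what else could put a band in that spot.

RNA structure comes to mind first, since extension at 30°C leaves hairpins intact. But the same hairpins should stop the enzyme in the no-lysate reaction, and these bands require lysate. A lysate protein or nuclease could create a lysate-dependent stop, but it would have to act at exactly the ribosomal spacing and respond to a single C-to-A change some 15 bases away. That is an unlikely coincidence. If the CUG were unused, I would expect a toeprint on the AUG message and only background at that position on the CUG message.

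I also wonder whether arrest exaggerates CUG use. Ribosomes held at one site can make scanning subunits queue behind them, favouring weak upstream codons, and the assay accumulates complexes over ten minutes. That could appreciably distort the CUG-to-AUG ratio, so I would treat intensity as semiquantitative. It would not readily explain a stop in the same register as the AUG control, which the sequencing ladder locates closely enough to distinguish from neighbouring codons.

I would therefore conclude that ribosomes assemble initiation complexes with this CUG in the P site in reticulocyte lysate, less efficiently than with AUG in the same context. A CCC substitution would be a tidy confirmation, but the reading stands on the planned controls. The toeprint does not tell me whether methionine or leucine is inserted, whether full-length protein follows, or how often the site is used in cells.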